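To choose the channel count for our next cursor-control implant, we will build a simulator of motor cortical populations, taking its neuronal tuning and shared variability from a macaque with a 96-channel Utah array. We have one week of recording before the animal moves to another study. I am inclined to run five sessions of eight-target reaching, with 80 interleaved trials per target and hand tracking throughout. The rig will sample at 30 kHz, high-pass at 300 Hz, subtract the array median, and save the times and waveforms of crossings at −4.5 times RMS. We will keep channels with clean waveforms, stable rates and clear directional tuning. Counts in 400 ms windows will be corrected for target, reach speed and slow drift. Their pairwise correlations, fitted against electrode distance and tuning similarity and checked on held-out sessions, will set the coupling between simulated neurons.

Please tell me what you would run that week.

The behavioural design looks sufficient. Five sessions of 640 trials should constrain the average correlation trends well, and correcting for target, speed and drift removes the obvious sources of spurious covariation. Those corrections all act on counts, so I would also ask whether detection itself could couple the channels. Subtracting the median leaves any background shared by only part of the array, and that could push several electrodes over threshold at once.

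Whether this matters on good channels cannot be worked out from the design. It has been found experimentally that electrodes hundreds of micrometres apart can cross together and inflate correlations despite clean waveforms and tuning. The evidence is thin, so check your first session for coincidences within half a millisecond. Chance is roughly the partner channel's rate times one millisecond, and a widespread excess would suggest shared background. Held-out sessions would simply reproduce it.

I would run the five sessions and save the continuous 30 kHz voltage, since you cannot recover it once the animal leaves. Whiten across channels using covariance from spike-free periods, then detect crossings afresh. Fit the simulator's coupling from those counts once coincidences are near chance.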